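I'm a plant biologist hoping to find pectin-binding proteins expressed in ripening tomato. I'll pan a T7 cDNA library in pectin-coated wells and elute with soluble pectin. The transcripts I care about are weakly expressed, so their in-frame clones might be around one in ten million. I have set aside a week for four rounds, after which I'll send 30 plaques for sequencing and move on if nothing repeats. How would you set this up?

I would change the stopping rule, because nothing repeating after four rounds is quite compatible with a selection that is working. The known example is a fucose-binding T7 clone on mucin, which needs six or more rounds to get from one in 10⁸ to about a tenth of the pool. That averages 15-fold per round at best. If yours rose steadily at that pace, it would be near one in 200 after four rounds, and 30 plaques would usually miss it.

Pectin binders may behave differently, so measure your own setup. Make mixtures of a known pectin-binding phage with insertless phage at several ratios, including one in ten million. Pan them just as you will the library, and use plaque PCR each round to see when the binder reaches about 10%. If it never turns up, revisit coating, washing and elution first. A speedy control doesn't promise speedy tomato clones.

In the library, sequence inserts whose sizes recur, and verify binding with purified protein. Give yourself at least six rounds. I would clear the calendar for eight, and carry on further if the control takes longer.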